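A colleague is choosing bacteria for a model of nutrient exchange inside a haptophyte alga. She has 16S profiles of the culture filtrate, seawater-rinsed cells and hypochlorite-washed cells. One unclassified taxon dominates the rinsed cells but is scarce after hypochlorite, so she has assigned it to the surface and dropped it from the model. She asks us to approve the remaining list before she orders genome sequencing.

The list may omit the very partner she wants to model. A bacterium that lives inside algae can slip from about a third of reads to below 5% after bleaching. Bleach may damage DNA within the host, or the bacterium may have a plentiful extracellular stage. Evidence for this is limited to one symbiont, and the cause is unsettled. Surface bacteria decline too, so her data cannot assign either compartment.

She should restore the taxon to the sequencing order, provided that comparing rinsed cells with filtrate supports its association. Her table should give its rinsed and bleached percentages beside the words "closely associated, location unresolved," and note all three explanations. The ratio of those percentages must not enter the model as an internal share.

Before fixing its compartment, she should place its sequence phylogenetically and check for other hosts by 18S sequencing. She should then perform taxon-specific fluorescence in situ hybridization with an antisense control, inspecting orthogonal confocal views of many cells. Until then, she can run the model with each possible location.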